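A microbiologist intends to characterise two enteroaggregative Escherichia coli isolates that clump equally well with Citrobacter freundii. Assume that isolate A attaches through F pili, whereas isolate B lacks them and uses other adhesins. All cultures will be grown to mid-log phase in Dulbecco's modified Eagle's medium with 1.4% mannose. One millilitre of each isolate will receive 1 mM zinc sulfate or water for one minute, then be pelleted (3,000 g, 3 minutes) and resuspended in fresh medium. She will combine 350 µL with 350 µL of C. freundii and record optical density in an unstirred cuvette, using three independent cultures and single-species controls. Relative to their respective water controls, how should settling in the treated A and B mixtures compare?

Zinc at around 1 mM interferes with attachment at F-pilus tips, so it should weaken the contacts that isolate A uses to gather C. freundii into clumps. Fewer large clumps would mean slower settling and a slower fall in optical density.

If the experiment misled despite normal single-species controls, one explanation would be a general effect of divalent ions on adhesion between the species, which neither species alone would reveal. However, the medium already contains roughly 2 to 3 mM calcium and magnesium in physiological salt, so the added zinc contributes little charge screening. Exposure is brief, most dissolved zinc is discarded, and C. freundii is not directly treated. A general effect large enough to mimic pilus blockade is unlikely, and would probably show up in isolate B as well.

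The other step those controls cannot assess is the transfer into fresh medium. Loss of bound zinc or emergence of new pili could restore attachment and make A appear insensitive. To erase the difference, recovery would have to be nearly complete before clumps formed. A single gentle spin without a chelator is not an exhaustive wash, and mixing follows within minutes, so a weakened or fading effect seems more likely than none. Prompt mixing and early readings are therefore useful, and an unexpected negative in A would warrant a repeat with zinc present during mixing. Pilus damage from handling would be visible as poor clumping in the identically spun water control.

The treated A mixture should settle more slowly than its water control and retain a higher optical density, although clumping need not be abolished. The treated B mixture should settle about as quickly as its own water control.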